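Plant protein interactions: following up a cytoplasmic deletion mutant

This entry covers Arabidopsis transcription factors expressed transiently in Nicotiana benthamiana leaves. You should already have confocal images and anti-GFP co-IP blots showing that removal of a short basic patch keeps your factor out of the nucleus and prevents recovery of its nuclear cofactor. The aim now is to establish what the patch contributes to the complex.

1. Do not settle this by appending a nuclear localization signal. Even a distant one might stand in for the patch in binding, so rescue cannot prove an import-only role.
2. Locate the patch's four-residue classical monopartite core. Mutate only its third residue, which matters least to importin, making alanine and milder versions without any added signal.
3. Image the leaves, because only nuclear mutants are informative.
4. Compare co-IPs with wild type and the deletion. Loss despite nuclear localization indicates a role beyond import. Retention clears only those substitutions, since the basic residues could serve both functions.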